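Seeing calcium at the same depth in two simulated membranes, a hurried reader would decide that both bind it equally. But water and lipid intermingle at the surface, so an ion can float there without touching a lipid. Counting actual contacts can reveal that one model binds far less.

A biochemist can be similarly misled on finding the folding helper Hsp70 in purified ribosomes. It seems to be holding the newly made protein, yet it can be attached to part of the ribosome itself, probably uncovered by harsh washing. The mechanisms differ, but both errors take being found together as proof of a particular relationship.

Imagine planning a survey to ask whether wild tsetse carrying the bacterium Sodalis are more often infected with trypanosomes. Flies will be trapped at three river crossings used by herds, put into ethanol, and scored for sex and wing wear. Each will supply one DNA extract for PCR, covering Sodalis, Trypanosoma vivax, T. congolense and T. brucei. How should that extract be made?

PCR establishes only that parasite and fly shared a tube, whereas infection is a particular relationship. A trypanosome swallowed in cow's blood resembles the floating ion, nearby but unattached. Like the Hsp70, it belongs to another component of the sample, in this case the meal. Whole-fly extracts would therefore label some uninfected flies as infected, and could distort the association with Sodalis.

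No analogy tells us which tissue is cleaner, but early evidence favours the head. Trypanosome DNA from a meal vanishes there within 24 hours, while abdomens retain it for up to eight days. Heads miss infections confined to the midgut, yet yield all four organisms, with T. brucei much commoner than its life cycle would suggest. So take the head and proboscis with a fresh blade, set the body aside, and run every test on column-purified head DNA.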